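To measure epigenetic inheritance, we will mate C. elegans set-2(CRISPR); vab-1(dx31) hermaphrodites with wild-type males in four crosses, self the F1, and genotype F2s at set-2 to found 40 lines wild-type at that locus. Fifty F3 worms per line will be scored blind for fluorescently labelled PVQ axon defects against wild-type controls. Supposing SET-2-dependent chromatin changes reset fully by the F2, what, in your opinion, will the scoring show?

Genotyping at set-2 selects only that locus and its neighbourhood. The hermaphrodites also carry vab-1(dx31), a loss-of-function allele of the Eph receptor, which itself disrupts axon guidance at the ventral midline, including that of PVQ. Because vab-1 is on chromosome II and set-2 is on III, they assort independently. Every F1 is heterozygous at both, and choosing F2s that are wild-type at set-2 does nothing to remove dx31.

Of the 40 founders, roughly 10 should therefore be homozygous for dx31, 20 heterozygous and 10 wild-type. The homozygous lines will give entirely mutant F3s, while the heterozygous lines will give about a quarter mutants. Overall, roughly three-eighths of the scored worms will lack VAB-1, or somewhat fewer given the lethality associated with the allele.

Even with complete chromatin resetting, then, the scoring will show more PVQ defects than in the controls. About a quarter of the lines should be clearly elevated, about half mildly elevated and often not significantly so with 50 worms, and the rest at baseline. The exact rates depend on the penetrance of dx31. This would look like variable epigenetic inheritance but would be ordinary Mendelian segregation, which blind scoring cannot correct.

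The founders should be genotyped at both loci and only those wild-type at both retained, which means screening roughly 640 F2s for 40 lines. Alternatively, start with the set-2 single mutant. With full resetting, those lines should match the controls.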